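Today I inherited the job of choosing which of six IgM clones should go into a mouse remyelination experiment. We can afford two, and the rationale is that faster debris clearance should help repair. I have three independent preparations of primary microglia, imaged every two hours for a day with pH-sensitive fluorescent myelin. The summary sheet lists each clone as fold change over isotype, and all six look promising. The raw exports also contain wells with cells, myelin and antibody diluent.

Every number on that sheet has control IgM as its denominator. Such a control can depress myelin uptake over a day, possibly more in primary microglia than in BV-2 cells. A shared denominator preserves the order of clones within a plate, but it cannot tell me whether any deserves mice. If the control halved uptake, a useless clone would score twofold.

I will go back to the exports, subtract background and calculate the area under each curve for clone (T), control (C) and diluent (V). Within each preparation I need T/V, C/V and T/C. I will average their logs across preparations, calculate t-based confidence intervals, convert back and report all three.

A clone qualifies as a stimulator only if its T/V interval lies above 1. Its effect is specific only if T/C passes too. Where T/C alone passes, stimulation is unproven, and C/V will show whether suppression explains the gap. I may end up recommending none.

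Before ordering animals, I will repeat the survivors at 20 and 80 µg/mL, with matched control doses and vehicle on every plate, and test each antibody's vehicle-normalized dose slope against zero. Buffers must match and be free of preservatives. I will include 0.5% serum that has not been heat-inactivated, since enhancement can vanish without complement.

The evidence for suppression rests on one laboratory's control product, so I cannot borrow a correction factor. If our control departs from vehicle, I will try a second nonbinding IgM.

Finally, enhancement should disappear with unrelated membranes and shrink with Fc blockade. Cytochalasin D can confirm internalization but cannot validate stimulation, because it stops basal uptake too. I will confirm uptake by measuring CNPase in lysates, keeping both controls and recalculating C/V, since an early lysate may show no suppression even when later fluorescence does.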